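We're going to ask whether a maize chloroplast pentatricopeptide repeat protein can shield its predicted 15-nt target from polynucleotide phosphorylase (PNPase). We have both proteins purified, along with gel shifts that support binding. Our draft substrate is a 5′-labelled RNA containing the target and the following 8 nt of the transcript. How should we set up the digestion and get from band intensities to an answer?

End your first test RNA 0–1 nt after the target, and run the draft substrate beside it. The reason follows from how a band arises.

PNPase digests from the 3′ end, so a band records molecules that outlasted the enzyme. Specific protection requires both that the protein binds and that binding prevents digestion. An empty lane cannot tell you which requirement failed. In vitro, a repeat protein can bind a short, tailed site without protecting it, yet at least partly protect the bare site. Laboratories have had mixed results with this, which is why you should try both designs with the maize protein.

1. Mix each trace labelled RNA with 1.2 µg protein in 14 µL of 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate. Leave it on ice for 20 minutes.
2. Add 0.2 µg PNPase for 30 minutes at 25°C, then run a 20% denaturing gel.
3. Protein preparations can carry nucleases, so use a matched reaction with protein but no PNPase as the reference. A trimmed RNA has almost nothing to lose before the site, so the band to measure is the full-length one:

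   Survival = full-length signal with protein and PNPase ÷ full-length signal with protein alone.

4. Survival could also reflect weak digestion or nonspecific shielding. Run one control with an equal mass of BSA replacing your protein and another with nonbinding RNA. If RNA survives in either, adjust the assay.

Now compare the designs. Keep the draft substrate if it survives or leaves a protein-dependent fragment. If both RNAs vanish, confirm binding and try a longer site, less enzyme or the exonuclease Dis3. If only the trimmed RNA survives, use it to measure protection.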